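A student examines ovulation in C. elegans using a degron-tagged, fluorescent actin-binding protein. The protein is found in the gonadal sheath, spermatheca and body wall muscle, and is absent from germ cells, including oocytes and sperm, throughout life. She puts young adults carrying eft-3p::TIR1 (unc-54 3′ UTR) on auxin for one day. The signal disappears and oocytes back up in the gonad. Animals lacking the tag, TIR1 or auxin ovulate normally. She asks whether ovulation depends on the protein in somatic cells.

A hasty verdict of "site unresolved," based on this driver's reputation, would wrongly discard a sound result.

**1. When would that verdict be justified?**

It would be justified if germ cells also contained the protein and nobody had measured it there. The nominally somatic eft-3p driver can strongly deplete germline targets during prolonged treatment. One would then quantify germline protein and compare germline-only with single-tissue somatic depletion. The evidence is slim and differs among labs, so check any such target by imaging it under your own conditions.

**2. Why does it not apply here?**

Her protein is absent from germ cells for the whole experiment. Degradation in those cells cannot explain the defect, because they have none to lose.

**3. How should she finish?**

She should score ovulation against her controls and quantify somatic protein, with and without auxin, as (test − background)/(reference − background). Background comes from untagged driver animals, and the reference from tagged animals lacking TIR1. She can then report a somatic requirement, without yet specifying which tissue.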